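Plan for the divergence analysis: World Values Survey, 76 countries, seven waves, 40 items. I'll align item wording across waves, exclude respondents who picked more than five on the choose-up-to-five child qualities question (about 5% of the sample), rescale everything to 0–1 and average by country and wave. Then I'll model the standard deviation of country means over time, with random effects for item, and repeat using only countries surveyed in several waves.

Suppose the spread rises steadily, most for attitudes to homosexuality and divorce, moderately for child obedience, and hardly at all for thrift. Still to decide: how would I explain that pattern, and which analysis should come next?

The pattern suggests divergence over personal autonomy, with some countries liberalising much faster than others. Next I'll plot country trajectories to see who moved, then model them against GDP per capita, separating change within countries from differences between them and allowing for region.

Homosexuality, divorce and obedience all set individual choice against traditional authority, whereas thrift has little connection with that conflict. Could the exclusions produce this? Removing 5% of respondents who differ by even 0.2 shifts a mean by only about 0.01. Heavier local losses would have to grow systematically across waves to mimic a steady trend, and should show most in the child qualities, including thrift. The exclusion can stay.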